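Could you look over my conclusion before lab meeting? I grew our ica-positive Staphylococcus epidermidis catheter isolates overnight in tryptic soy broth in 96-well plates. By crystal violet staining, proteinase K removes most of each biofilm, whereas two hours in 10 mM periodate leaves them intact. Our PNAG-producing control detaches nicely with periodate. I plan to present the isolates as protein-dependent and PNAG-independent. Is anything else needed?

Test them with dispersin B first. Periodate can spare PNAG-dependent biofilms even when your control detaches, and needing protein does not exclude needing PNAG. Apply this PNAG-cleaving enzyme to washed wells at 20 µg/ml for 30 minutes at 30°C, then stain and compare with buffer controls. If both enzymes remove biofilm, report a mixed matrix. Keep your label if dispersin B fails on these isolates, works on your control, and an anti-PNAG blot is negative. Some labs never encounter this resistance, so run periodate alongside to check your conditions.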